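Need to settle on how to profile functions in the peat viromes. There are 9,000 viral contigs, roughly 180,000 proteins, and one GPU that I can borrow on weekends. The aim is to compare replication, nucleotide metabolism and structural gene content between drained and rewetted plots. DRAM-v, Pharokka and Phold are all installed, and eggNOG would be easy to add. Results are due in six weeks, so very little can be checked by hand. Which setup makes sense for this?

I'd run Pharokka followed by Phold. Their shared PHROG categories suit your question, and Phold's structure-informed search recovers divergent proteins that sequence searches miss in peat.

Dereplicate at 95% identity over 85% of the shorter contig and trim host flanks with CheckV. Run Pharokka in meta mode on CPUs, then phold predict on the GPU and phold compare on CPUs during the week. One weekend should cover 180,000 proteins with ProstT5, but time 5,000 first and run in batches.

PHROGs lump replication and nucleotide metabolism together, so split that category by product name before looking at treatments. Use head and packaging, connector and tail for structural genes, excluding terminases. Spend your manual checking on the 20 or so families driving any difference. Check even confident labels against PDB matches and neighbouring genes, since both tools can inherit the same wrong name. For example, phrog_800, a "terminase small subunit" in the September 2021 release, is probably a deoxynucleoside kinase. Relabel only where structure and context agree.

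Map reads back, weight genes by contig coverage, and compare proportions with plots as the replicates. Report the unannotated fraction per plot, since unequal annotation rates can mimic a functional shift, and check that the conclusions hold with low-confidence Phold calls removed.

Add DRAM-v only if auxiliary metabolic genes become an aim, as those calls need curation. I'd skip eggNOG unless you need KEGG terms to match a cellular metagenome. If the GPU falls through, Pharokka alone gives a defensible, less sensitive comparison.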